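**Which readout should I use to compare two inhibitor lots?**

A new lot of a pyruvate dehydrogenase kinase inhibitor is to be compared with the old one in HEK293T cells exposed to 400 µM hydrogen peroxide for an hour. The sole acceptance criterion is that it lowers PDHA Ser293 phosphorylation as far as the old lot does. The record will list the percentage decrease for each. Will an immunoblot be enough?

Use the immunoblot, normalizing phospho-Ser293 to total PDHA and comparing each lot with peroxide plus vehicle. Trouble arises when this signal is taken to show enzyme activity, because peroxide can inhibit pyruvate dehydrogenase through DLAT oxidation even as phosphorylation falls. That outcome varies by lab, so anyone claiming activation should check with an activity assay. Your criterion concerns phosphorylation itself, which the blot measures directly. Run both lots on one membrane, and accept the new one if the decreases match.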